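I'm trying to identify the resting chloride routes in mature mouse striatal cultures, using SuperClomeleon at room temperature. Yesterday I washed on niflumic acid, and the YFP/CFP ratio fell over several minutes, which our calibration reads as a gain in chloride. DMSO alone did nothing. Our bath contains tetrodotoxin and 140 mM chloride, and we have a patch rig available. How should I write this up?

Run two controls before calling it acidification. Blockers can depolarize neurons, driving chloride inward through pathways they leave open, so the gain may be real.

First, reapply the drug after exchanging all but 8 mM of your chloride for gluconate, tracking pH in parallel. Influx should largely vanish, whereas a pH or optical artifact should generally remain.

Second, measure the drug's effect on membrane potential by gramicidin perforated patch. Look for depolarization to a level above chloride reversal.

Support for this mechanism is limited, so check whether holding voltage steady prevents the gain.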